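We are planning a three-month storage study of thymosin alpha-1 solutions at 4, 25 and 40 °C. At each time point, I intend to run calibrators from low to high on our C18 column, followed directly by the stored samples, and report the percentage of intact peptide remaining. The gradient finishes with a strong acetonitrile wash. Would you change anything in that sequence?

Add blanks after the top calibrator and concentrated samples. Another acidic peptide reportedly reappears in subsequent injections despite a 98% acetonitrile finish, most noticeably with little or no protamine. Whether thymosin alpha-1 does so needs checking, because inherited peptide could mask degradation.

If it does, test 75 µg/mL protamine, one option with no established advantage over others. Adopt it for every calibrator and sample if carry-over becomes negligible, solutions stay clear, peaks resolve and recovery holds. Otherwise, try needle washes and repeat blanks until clean. Begin with the unspiked check before day zero.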